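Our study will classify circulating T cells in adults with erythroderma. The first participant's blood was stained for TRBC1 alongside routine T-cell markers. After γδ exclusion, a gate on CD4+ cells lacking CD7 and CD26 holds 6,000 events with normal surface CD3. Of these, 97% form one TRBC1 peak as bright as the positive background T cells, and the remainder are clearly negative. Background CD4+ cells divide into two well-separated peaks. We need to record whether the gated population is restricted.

Planned interpretation. We will use the ordinary TRBC1-positive percentage. That figure becomes unreliable when cells stain dimly with TRBC1 alone, since intermediate signal can be an artefact and cannot be assigned to an isoform. Here the peak matches the bright internal control, leaving no ambiguous events to assign. The existing tube answers the question, and no additional TRBC2 stain is needed.

Calculation. We will retain the CD4+, CD7-negative, CD26-negative gate, which was drawn without reference to TRBC1. The boundary for positivity will sit in the gap between the two background peaks. We will divide positive events by all gated events and compare the result with the 85% threshold, verified on local controls. At 97%, this population will be entered as TRBC1-restricted, supporting clonality.

Reporting. The record will give the population's phenotype, event count and percentage of lymphocytes. Restriction does not by itself establish malignancy, so the diagnostic category will be assigned after review of clone size, skin histology and clinical findings.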